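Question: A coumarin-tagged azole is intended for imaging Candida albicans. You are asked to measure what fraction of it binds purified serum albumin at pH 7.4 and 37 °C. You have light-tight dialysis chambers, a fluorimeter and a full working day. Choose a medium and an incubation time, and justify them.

Model answer: Photobleaching during incubation is excluded by the light-tight chambers. Buffer and long exposure might also seem risky, since both can distort a probe's signal by changing cell physiology. This azole fails to label C. albicans in the PBS used for rhodamine 6G, probably because labelling needs growth. In rich medium, prolonged exposure can raise its uptake, probably by injuring membranes.

Both effects require cells, and this sample has none. Ordinary equilibrium dialysis in PBS is therefore appropriate. Place albumin and probe on one side and buffer on the other, and incubate for several hours, until the concentrations stop changing. Measure each side against standards in the matching solution. The bound fraction is the difference between the two concentrations divided by that on the albumin side.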